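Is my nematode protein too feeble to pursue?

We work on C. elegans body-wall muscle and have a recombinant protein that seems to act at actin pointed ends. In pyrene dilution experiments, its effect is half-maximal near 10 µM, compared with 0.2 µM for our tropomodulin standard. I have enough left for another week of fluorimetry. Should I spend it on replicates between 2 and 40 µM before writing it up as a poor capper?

**Accepted answer:** Writing "poor capper" now could understate its potency against growth by two orders of magnitude. Your experiment asks whether it holds subunits on, and a protein can do that badly while keeping new ones off very well.

Spend the week on elongation. Mix your protein with seeds made from 0.8 µM F-actin and 8 nM capping protein. Start growth with 2 µM monomers, 8% pyrene-labeled, in polymerization buffer, and take initial slopes. Above all, begin at a few nanomolar and work upward until you bracket the midpoint. Every dose in your proposed range could be saturating. Run tropomodulin alongside.

Express each slope as a fraction r of the zero-dose slope, then fit r = 1 − A·c/(K + c), where c is dose and A is maximal inhibition. Quote K as an apparent dissociation constant, keeping 10 µM as the IC50 for disassembly.

Don't just divide your present number by a hundred. The mismatch rests on one family of proteins in vitro, and only the titration will show whether yours shares it.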